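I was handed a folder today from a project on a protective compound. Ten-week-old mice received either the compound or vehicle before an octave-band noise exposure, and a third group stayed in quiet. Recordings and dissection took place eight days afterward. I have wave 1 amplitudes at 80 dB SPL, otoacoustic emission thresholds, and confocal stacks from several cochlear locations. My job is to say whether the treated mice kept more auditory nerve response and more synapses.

My first question is whether 80 dB SPL will do. If these were old mice, or mice left to age after noise, I would expect loss across much of the cochlea. I would then want amplitudes at 60, which track that kind of loss more closely.

But these are young ears, eight days out from a band of noise. Any lesion should be recent and localized, and a softer tone is not known to predict that any better. I have no reason to ask for other recordings, and I will use the amplitudes as supplied.

I will verify the peak picks and count paired synaptic puncta with the group labels hidden. Next I will compare compound with vehicle at each frequency, treating mouse as a random effect and using the quiet group as the reference for normal values. I should keep locations separate, since averaging could dilute a narrow lesion. I will also compare emission thresholds, in case the compound spared outer hair cells. The amplitudes will answer the question about nerve response, and the stacks will answer the one about synapses.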